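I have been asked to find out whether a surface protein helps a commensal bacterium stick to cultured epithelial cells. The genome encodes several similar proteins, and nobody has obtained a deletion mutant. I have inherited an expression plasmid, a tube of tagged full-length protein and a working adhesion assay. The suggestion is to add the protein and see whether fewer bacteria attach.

Before using that tube, I need to know what its contents bind. A protein from the bacterial surface may settle back onto that surface while also gripping a host cell. My counts would then reflect bridging minus competition. Adhesion could climb tenfold or more, I could reject a real adhesin, and extra protein might only make matters worse.

I will start with flow cytometry on host cells and intact bacteria separately, each with an antibody-only control. If the protein binds only the host, I can use it as it is.

If it binds both, I will find the ligand-binding domain in a predicted structure and express it alone. For a lipoprotein, I would first remove the N-terminal region, since dropping just the signal peptide may not suffice. Then comes the check that matters most: the fragment must still bind host cells while its bacterial signal falls to background. Otherwise, I move the boundaries.

Next I will run fragment, full-length protein and an irrelevant protein side by side, added with the bacteria for an hour. I will begin at 0.1–10 µg/ml and go higher if the fragment has not saturated the cells. R is bound bacteria per cell divided by the control value, and percent inhibition is 100 × (1 − R). If I suspect a receptor, I will add a soluble mimic, such as heparin for heparan sulfate, which should reduce both native adhesion and any enhancement.

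R above one for the whole protein and below one for the fragment would support bridging and a role in attachment. Enhancement alone would not show that the native protein is used. Even inhibition could involve sites shared with paralogs, so deletion and complementation remain worthwhile if they become feasible.

A flat full-length result would settle nothing. A flat result with a validated, saturating fragment would suggest that other adhesins suffice, and I would try another cell line. The evidence for bridging is narrow and its frequency unknown, so my own binding measurements must guide me.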